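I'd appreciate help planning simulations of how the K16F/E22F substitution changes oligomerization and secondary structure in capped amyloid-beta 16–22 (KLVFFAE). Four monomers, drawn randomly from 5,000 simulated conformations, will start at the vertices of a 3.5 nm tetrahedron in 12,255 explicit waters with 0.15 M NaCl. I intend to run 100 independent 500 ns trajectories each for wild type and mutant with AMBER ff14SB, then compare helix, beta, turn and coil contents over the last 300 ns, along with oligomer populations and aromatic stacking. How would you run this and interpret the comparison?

KLVFFAE assembles through its hydrophobic core, with Lys16–Glu22 attraction favouring antiparallel strands. The mutant, FLVFFAF, stays neutral but replaces those salt bridges with two more aromatic rings. Four peptides in your box are at roughly 18 mM, so encounters will be frequent, equally so for both sequences.

Your design suits this comparison. Generate separate monomer pools for each sequence, randomize orientations and velocities, equilibrate, and run at identical temperature and pressure with TIP3P water and particle-mesh Ewald electrostatics. Assign structure with DSSP, define oligomers by one heavy-atom contact cutoff, and score stacking by ring distance and angle. Report stacking per available ring pair too, since the mutant has twice as many phenylalanines. Bootstrap over whole trajectories, and compare 200–350 with 350–500 ns to check for drift.

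I would expect more tetramer and more aromatic contacts in the mutant. Beta content need not rise with them, because hydrophobic collapse can produce disordered clusters. Interpret the differences as effects on early oligomerization at this concentration under ff14SB.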